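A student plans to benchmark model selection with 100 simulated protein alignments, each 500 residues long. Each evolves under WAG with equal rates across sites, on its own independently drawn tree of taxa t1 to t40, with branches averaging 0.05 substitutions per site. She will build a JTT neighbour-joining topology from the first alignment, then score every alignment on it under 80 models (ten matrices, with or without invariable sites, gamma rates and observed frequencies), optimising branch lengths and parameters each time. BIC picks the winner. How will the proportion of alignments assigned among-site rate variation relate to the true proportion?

It will greatly exceed the true proportion, which is zero. Probably most or nearly all alignments will be assigned rate variation.

Building the tree with JTT and neighbour joining might seem the weak point, but a nearly correct topology usually serves well for model selection, so the first alignment should recover plain WAG. The other 99, however, evolved on independent trees. They share only taxon names with the first, so its topology is essentially random for them.

A substitution on a deep branch of the true tree is inherited by many taxa. On the wrong tree those taxa are scattered, and that one event must be explained by many changes. Sites with no substitutions, or only terminal ones, still need few. This exaggerated spread looks like fast and slow sites, and optimising branch lengths cannot remove it because all sites share them. BIC charges only about 3.1 log-likelihood units for a gamma or invariable-sites parameter at 500 sites, which should be easily exceeded.

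She should build a separate tree for each alignment.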